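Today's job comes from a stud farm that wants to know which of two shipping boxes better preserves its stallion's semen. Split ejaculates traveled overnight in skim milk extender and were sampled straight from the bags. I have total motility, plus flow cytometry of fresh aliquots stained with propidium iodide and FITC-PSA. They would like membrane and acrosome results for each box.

Could my gate be losing the live cells? That happens in capacitating media, where albumin, bicarbonate and calcium encourage motile sperm to agglutinate, leaving mostly dead ones as single events. These samples came directly from milk extender, where sperm stay dispersed, so ordinary live staining is appropriate.

I'll gate single sperm as usual, count propidium iodide-negative cells as membrane-intact, and count PSA-positive cells as having reacted or damaged acrosomes. Then I'll compare the boxes within each ejaculate and send the farm those percentages beside motility.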